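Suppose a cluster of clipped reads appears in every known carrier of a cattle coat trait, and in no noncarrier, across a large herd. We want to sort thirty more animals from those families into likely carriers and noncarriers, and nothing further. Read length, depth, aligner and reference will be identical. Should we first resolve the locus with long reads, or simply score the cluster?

Such clusters can be in the wrong place. Reads from DNA that the reference is missing may attach to a short repeat elsewhere, so that an unbroken site seems to hold a breakpoint. Yours could well be one of these, which would matter if you were naming a gene or designing flanking primers.

But you're asking only which animals produce the reads. Misplaced reads still come from the carrier's DNA, and an identical pipeline will send them to the same spot. Learning their true origin wouldn't change who has them.

Simply score the cluster. Count the clipped reads in each new animal, and classify it against your known carriers and noncarriers.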